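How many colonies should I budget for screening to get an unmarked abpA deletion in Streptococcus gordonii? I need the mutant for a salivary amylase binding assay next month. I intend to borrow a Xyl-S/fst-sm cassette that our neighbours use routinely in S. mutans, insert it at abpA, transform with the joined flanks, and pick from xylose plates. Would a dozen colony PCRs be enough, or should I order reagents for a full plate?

You can't set that number until you know how well xylose suppresses unedited cells in your strain at abpA. Your neighbours' experience won't tell you. The XylR(A7T) and XylR(A7S) versions both select strongly in S. mutans, but at spxB in S. gordonii DL1, A7T lowers counts about a thousandfold and A7S gives essentially no selection. With no selection, you would be picking from an almost entirely unedited population, and even a full PCR plate could miss your mutant.

Since abpA is a new site for your cassette, work in this order.

1. Ask for the A7T version, called IFDC4.

2. Insert it at abpA and keep several independent transformants. Sequence the whole cassette after transfer, both to confirm the allele and to catch unplanned mutations.

3. Plate dilutions of each clone with and without 1% (wt/vol) xylose. Include the cassette-free parent and a strain in which the cassette is known to work.

4. Divide the colony-forming units per mL without xylose by those with it. Keep a clone that grows normally without xylose and drops roughly a thousandfold or more, which is a reasonable working target.

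5. If no clone qualifies, rebuild the cassette independently. If that fails too, try another variant or selection method. The plates reveal a failure without telling you its cause.

6. Freeze a good clone, transform it with the joined flanks, and select on 1% xylose beside a no-DNA control.

Now you can budget. If a fraction f of cells is edited and a fraction s of unedited cells survives xylose, the expected share of correct colonies is f / [f + (1 − f)s]. If one cell in a thousand were edited, thousandfold selection would make about half your colonies correct. Without selection, only one in a thousand would be.

Once a clone passes and the transformation clearly outgrows the no-DNA control, screen a dozen and sequence a positive for your binding assay.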